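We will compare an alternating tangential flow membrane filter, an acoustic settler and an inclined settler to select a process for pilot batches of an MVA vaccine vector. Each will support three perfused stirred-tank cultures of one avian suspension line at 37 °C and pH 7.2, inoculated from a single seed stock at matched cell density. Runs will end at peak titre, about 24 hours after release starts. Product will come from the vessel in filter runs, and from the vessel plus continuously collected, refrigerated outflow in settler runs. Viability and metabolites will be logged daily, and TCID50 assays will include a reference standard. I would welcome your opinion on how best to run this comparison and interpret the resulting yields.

My first thought is that the virus has a different thermal history in each arm. MVA is large and mostly retained by the membrane, so it stays at 37 °C, while the settlers send some into the cold. Decay therefore won't cancel exactly. But poxviruses are fairly robust, release lasts only a day, and most product appears late. Assuming roughly a one-day half-life and eight hours' average exposure, I get a loss near 20%, partly shared by the settlers and smaller than ordinary TCID50 scatter. Cold collection is also a real feature of the process being selected, so it deserves any credit it earns.

I also wonder whether the samples represent the same material, since much MVA stays cell-associated while outflow holds mostly free virus. The reference standard cannot correct for extraction, so I would give every vessel sample the disruption and clarification intended at pilot scale.

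I would run the comparison as planned. Sum titre times volume over each process's harvested fractions, and report infectious units per cell, per litre of medium and per reactor volume per day. Read differences as whole-process performance, and if yields fall within roughly twofold, let scalability, harvest volume and impurity load decide.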